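An antiviral coating that performs no better than bare steel is easily written off. Yet during long wet contact, steel alone can remove most recoverable virus of some kinds, and against inert plastic the same coating may look effective. A comparison reveals only what a treatment adds to its control, and an active control leaves little to add.

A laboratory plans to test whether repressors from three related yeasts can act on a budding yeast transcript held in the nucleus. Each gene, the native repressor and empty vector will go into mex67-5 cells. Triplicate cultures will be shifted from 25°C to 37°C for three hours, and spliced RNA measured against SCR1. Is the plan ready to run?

Every value here will be judged against export-arrested cells, which may be as active a background as steel. The nuclear exosome can destroy the mature transcripts that they retain. With the empty-vector signal already low, functional repressors could be scored as inactive, suggesting an evolutionary loss that never occurred.

The plan therefore needs a pilot. Unblocked cells, like the plastic, can expose the problem, but cannot test action on retained RNA. For that, add mex67-5 rrp6Δ, which lacks a nuclear exosome nuclease, and run it beside wild type and both single mutants. The masking is not found in every laboratory, so establish that the deletion raises the blocked control and that the native repressor brings it down again.

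Change the timing too, since three hours at 37°C can deplete a spliced transcript even in rrp6Δ alone. Sample between 15 and 120 minutes, and adopt the earliest harvest at which old mRNA is largely gone and empty-vector signal could still fall measurably by severalfold.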